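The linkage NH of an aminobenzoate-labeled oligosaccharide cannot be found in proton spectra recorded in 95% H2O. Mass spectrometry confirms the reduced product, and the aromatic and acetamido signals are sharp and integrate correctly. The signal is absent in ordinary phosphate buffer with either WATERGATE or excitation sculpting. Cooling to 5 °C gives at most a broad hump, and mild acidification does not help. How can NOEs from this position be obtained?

Your best bet is to remove the phosphate and raise the pH to between 9 and 9.5, keeping the sample cold. The hump at 5 °C suggests rapid exchange with water, which neither suppression scheme can undo. This NH is an arylamine and is much more easily protonated than an amide, so acid-catalyzed exchange probably persists even in mildly alkaline solution. With a 2-aminobenzoate label, the amide of an opened GlcNAc can remain usable above pH 9, despite what generic exchange rates suggest.

There are three likely contributors, in the order I would test them:

- Phosphate is catalyzing exchange. Desalt by gel filtration, which also removes residual acetate and ammonium salts, and redissolve in unbuffered 95% H2O/5% D2O.
- The pH is too low. The optimum may vary with the compound, so adjust the desalted sample from about 6 to 10 with dilute NaOH, in half-unit steps and more finely above 8.5. Record a 1D spectrum at 5 °C each time, and choose the pH where the weakest NH you need is best. Adding phosphate back to an aliquot at that pH separates the two effects.
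- The label itself exchanges too quickly. An ortho carbonyl can protect the NH by hydrogen bonding, whereas meta and para isomers lack that protection and need their own screen. If the titration fails, consider relabeling with 2-aminobenzamide.

Screen with a jump-and-return or water flip-back sequence, since saturated water transfers its saturation to the NH. Once the line is reasonably sharp, confirm it by TOCSY correlations to the C1 protons of the opened residue. Then record a flip-back NOESY with mixing times of about 80 and 150 ms, going longer for a small oligosaccharide if exchange permits. Exchange needs to fall to roughly 10 per second or less for useful NOEs, so a visible peak alone does not guarantee success. Also compare proton and carbon shifts with those at pH 6, since substantial differences mean the NOEs may describe only the alkaline form.

If it remains broad, add 15% acetone-d6 and cool to about minus 5 °C. Dry DMSO-d6 is more dependable if the glycan dissolves, although the conformation may differ from that in water.

You may also be able to do without the NH. NOEs or ROEs from the C1 methylene and the neighboring aromatic protons report on both sides of the linkage and can be measured in D2O.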